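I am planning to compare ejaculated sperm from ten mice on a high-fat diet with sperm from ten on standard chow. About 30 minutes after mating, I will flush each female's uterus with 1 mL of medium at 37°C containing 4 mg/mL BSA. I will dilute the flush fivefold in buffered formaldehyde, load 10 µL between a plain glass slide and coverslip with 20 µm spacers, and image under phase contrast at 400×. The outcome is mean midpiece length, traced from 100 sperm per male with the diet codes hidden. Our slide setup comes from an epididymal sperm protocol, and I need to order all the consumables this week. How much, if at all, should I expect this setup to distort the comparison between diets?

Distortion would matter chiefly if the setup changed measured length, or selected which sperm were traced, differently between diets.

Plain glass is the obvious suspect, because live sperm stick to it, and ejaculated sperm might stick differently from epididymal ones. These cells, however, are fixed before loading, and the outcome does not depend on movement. A stuck sperm retains its midpiece length, so adhesion to the slide cannot alter the measurement.

Could sticking before fixation change which sperm are measured? Some live cells might be lost to tubes or uterine debris, whatever the medium contains. To distort the comparison, however, that loss would have to depend on midpiece length and do so differently between diets. Nothing described suggests this, and a general loss would only mean searching more fields.

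Chamber depth could matter because a tilted midpiece looks shorter. Fixed mouse sperm are much longer than the 20 µm gap and tend to settle flat. Even a 10° tilt leaves cos 10°, or about 98.5%, of the length visible, and that small error applies to both groups. Any formaldehyde shrinkage should likewise be shared, while hidden diet codes prevent favoritism in placing the endpoints.

The setup should therefore distort the comparison negligibly. Confidence in this is high, because the outcome is a static length in cells that are already fixed when they meet the glass. The plain slides, coverslips and spacers can be ordered as planned.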